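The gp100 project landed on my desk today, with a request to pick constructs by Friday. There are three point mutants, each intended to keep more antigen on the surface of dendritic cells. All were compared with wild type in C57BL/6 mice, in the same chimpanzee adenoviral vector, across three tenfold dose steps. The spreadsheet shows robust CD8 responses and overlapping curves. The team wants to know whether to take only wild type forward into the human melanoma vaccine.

What did those dose steps actually change? They reduced how many cells were transduced, but perhaps not how much gp100 each one made. If that amount was already ample, a better mutant could look ordinary. This is only a hypothesis with little evidence behind it, but I cannot extend the tie beyond this vector in mice.

I need a setting where wild type has to work harder. I will pilot 1.5 µg of lipid nanoparticle mRNA, priming and boosting intramuscularly, and look for a clear response well under the adenoviral one. Then I will compare all four constructs, starting at ten mice each, with wild-type peptides as the readout.

These mutations also target dendritic cells, and mouse cells may miss a human effect. I will split monocyte-derived cells from six donors across the four vectors, read surface gp100 and viability at 48 hours, and add autologous T cell expansion if possible.

On Friday I will recommend holding all three. A mutant goes only if the confidence intervals from both new comparisons exclude a worthwhile benefit. Reproducible winners move on to folding checks and tumour protection tests in our vector.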